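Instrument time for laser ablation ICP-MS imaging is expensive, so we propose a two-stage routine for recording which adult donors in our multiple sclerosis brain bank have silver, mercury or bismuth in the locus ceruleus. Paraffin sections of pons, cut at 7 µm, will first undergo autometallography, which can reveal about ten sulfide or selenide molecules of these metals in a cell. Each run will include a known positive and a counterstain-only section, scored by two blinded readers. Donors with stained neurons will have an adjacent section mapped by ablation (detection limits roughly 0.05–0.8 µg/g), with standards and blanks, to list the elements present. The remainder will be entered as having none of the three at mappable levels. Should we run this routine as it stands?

A cheap screen works if it catches everything the expensive method would find, and ten molecules in a cell certainly sounds far more sensitive than ablation. False positives don't worry me much, because stained cases get mapped. The known positive should expose a failed run, and the counterstain-only section and blinded readers help separate silver grains from neuromelanin.

But ten molecules of what, exactly? Autometallography grows silver on catalytic clusters, here metal sulfides or selenides, so that sensitivity applies to metal already in the right chemical form. Ablation atomizes the tissue and counts the element whatever it was bound to. For the screen to stand in for it, every donor with mappable metal would need some of those clusters in their neurons.

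Can we assume that? Long-retained metal often does end up as sulfide or selenide, and only a little would need to convert, which helps. But methylmercury and metal bound to proteins or pigment need not seed development, and we don't know these donors' exposures or how far conversion has gone. The locus ceruleus is also full of neuromelanin, which binds metals and could hold them through paraffin processing. So a section could plausibly exceed the ablation limit and still be unstained.

Would we ever notice? The positive control only shows that stainable deposits stain. And since negative donors never reach the instrument, any misses would enter the bank as absences, with nothing in the routine to correct them.

So I wouldn't run it as it stands. Keep the stain for prioritizing instrument time, but enter unstained donors as "autometallography-negative, elemental content not measured." Reserve "none at mappable levels" for donors whose locus ceruleus has actually been ablated.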